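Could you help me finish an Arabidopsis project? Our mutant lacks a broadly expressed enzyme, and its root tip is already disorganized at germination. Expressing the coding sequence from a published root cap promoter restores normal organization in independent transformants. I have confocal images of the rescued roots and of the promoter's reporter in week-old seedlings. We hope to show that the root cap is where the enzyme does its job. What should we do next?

Start with developing seeds. A defect present at germination arose earlier, and seedling images cannot tell you where the promoter was active then. If it supplied other embryonic cells, you could wrongly credit the root cap in every transformant. Specificity can change with age: in C. elegans, the supposedly excretory-specific pgp-12 and glt-3 promoters also label other embryonic tissues.

1. Find when mutant embryos first look abnormal, and include the preceding stages in your window.
2. Image your exact promoter fragment's reporter throughout that window, at similar copy number, inspecting whole embryos and surrounding seed tissues.
3. If expression is broader, choose candidates from expression atlases, screen their reporters and repeat the rescue with a clean one. Check onset, because a late driver can fail even in the correct cells.
4. Test necessity by depleting the enzyme with that driver, confirming that neighbors retain it. Include driver-only plants and, for a degron, tag-only plants.

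Your promoter may prove clean. Until you know, report that other tissues may contribute to the rescue.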